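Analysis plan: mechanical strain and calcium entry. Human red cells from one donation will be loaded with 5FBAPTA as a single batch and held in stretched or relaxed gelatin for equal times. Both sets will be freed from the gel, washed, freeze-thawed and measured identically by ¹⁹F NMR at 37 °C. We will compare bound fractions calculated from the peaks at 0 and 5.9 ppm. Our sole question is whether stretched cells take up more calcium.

These lysates will also give a broad peak near 7.3 ppm, carrying about a third of the calcium-dependent signal. Whether it is included matters when areas are converted into amounts of calcium. Here we seek only the direction of a difference. The broad peak takes a similar share in identically prepared warm lysates, so omitting it lowers both bound fractions while preserving their order. We will therefore divide the 5.9 ppm area by the sum of the two planned areas and compare stretched with relaxed cells as proposed.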